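It is easy to conclude that the kinase aPKC needs no help leaving its substrate, since ATP alone separates the isolated pair. But isolation probably removes bound ADP, skipping the slow step that regulators appear to accelerate. With ADP restored, they matter again.

Likewise, an empty site in images of an influenza protein needn't mean that no antibody recognises it. Weakly binding antibody fragments possibly detach while the complexes are purified. Both readings mistake a likely handling loss for the natural state.

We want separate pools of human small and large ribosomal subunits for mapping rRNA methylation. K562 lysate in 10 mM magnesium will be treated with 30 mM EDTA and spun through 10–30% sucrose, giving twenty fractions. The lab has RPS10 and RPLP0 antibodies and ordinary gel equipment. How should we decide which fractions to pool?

Here too, we must recognise a complex after processing that could dislodge its less secure members.

| Role | Kinase | Antibodies | Ribosomes |
|---|---|---|---|
| Processing | Bead isolation | Purification | EDTA, then gradient |
| Part at risk | ADP | Weak binders | Marker proteins |
| False reading | Regulators unneeded | Site unrecognised | Subunit elsewhere |

Following a detached marker would mean pooling the wrong tubes and discarding the rRNA we want.

Analogy cannot tell us which proteins leave. Limited evidence indicates that 30 mM EDTA removes nearly all RPS10 to the top fractions, while RPLP0 divides between the large subunit and a pool without 28S. So run RNA from all twenty fractions on a gel, and pool by intact 18S and 28S, omitting the overlap. Don't borrow fraction numbers from an untreated gradient, because the loosened subunits sediment more slowly.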